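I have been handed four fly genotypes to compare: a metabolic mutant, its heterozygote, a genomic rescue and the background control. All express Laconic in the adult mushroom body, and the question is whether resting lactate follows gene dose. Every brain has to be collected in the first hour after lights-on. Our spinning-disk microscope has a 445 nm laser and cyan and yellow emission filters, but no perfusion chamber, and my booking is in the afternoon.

My instinct is to borrow a live rig, but imaging that many brains in turn would overrun the collection hour. I only need relative resting levels, and those differences can survive brief cold fixation.

I will dissect in PBS, alternating genotypes with equally short delays, and give every brain 35 minutes in ice-cold 4% paraformaldehyde. After rinsing and mounting in one medium, I will excite the donor, record the sensor's own fluorescence, correct background and calculate R = YFP/CFP. Each brain gives one value per lobe, since pooling could dilute a local effect. Higher R means less lactate.

The evidence for this is thin, so I need to establish sensitivity on our instrument. I will bathe fresh brains in 40 mM lactate or PBS alone, then fix and hold them like the samples. Lactate should lower R, and that shift against the scatter will guide my sample size. Without it, a null means nothing. I will also check a lobe where the enzyme is scarce and repeat with Pyronic.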